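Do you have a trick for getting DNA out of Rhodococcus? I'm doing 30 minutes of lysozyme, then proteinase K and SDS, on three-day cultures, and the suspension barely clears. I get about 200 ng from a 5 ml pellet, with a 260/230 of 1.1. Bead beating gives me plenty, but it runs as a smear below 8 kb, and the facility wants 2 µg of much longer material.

Weaken the wall while the cells grow, because the mycolic acid layer in old cultures keeps lysozyme out.

- Harvest 25 to 50 ml in mid-log phase, grown with 1 to 2% glycine. If that stalls growth, add ampicillin at about 200 µg/ml for the last two to three hours instead.
- Wash, then give 10 to 20 mg/ml lysozyme in Tris, EDTA and sucrose at 37°C for two hours to overnight.
- Add 1% SDS and 0.5 mg/ml proteinase K at 55°C for two hours. It should turn viscous.
- Clean up with CTAB in 0.7 M NaCl and chloroform to improve the 260/230, then spool from isopropanol. Use wide-bore tips.

If lysis still fails, grind the pellet in liquid nitrogen, which shears much less than beads.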